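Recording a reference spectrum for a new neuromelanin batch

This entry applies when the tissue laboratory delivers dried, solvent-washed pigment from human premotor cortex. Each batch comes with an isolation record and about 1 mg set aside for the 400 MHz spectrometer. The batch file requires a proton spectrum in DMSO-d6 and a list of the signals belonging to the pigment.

Assigning the first extract mistakes loose compounds for pigment, even with a clean blank.

1. Stir very slowly in 0.7 mL of DMSO-d6 for 48 hours, which makes sonication unnecessary.
2. Centrifuge and measure the supernatant with WATERGATE and about 8,000 scans, because only around 5% dissolves.
3. Re-extract the same pellet two or three times, measuring identically, because loose material, including the 7.2 ppm peak, washes out.
4. Run water-suppressed DOSY, since peaks diffusing faster than dolichol's 5.1 ppm signal are suspect.
5. Assign only persistent, slowly diffusing signals.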